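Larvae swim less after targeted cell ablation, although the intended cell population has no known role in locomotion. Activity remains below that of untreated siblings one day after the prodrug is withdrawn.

The likeliest cause is a lingering effect of the prodrug, which comparison with untreated siblings cannot separate from cell loss. Run transgene-positive and transgene-negative siblings, each with prodrug or vehicle, and track swimming at 24, 48 and 72 hours after washout.

- If both drug-treated groups slow down, it is drug toxicity. Metronidazole can cause this around the usual 10 mM. Try 5 mM or a shorter exposure, rinse three times into a clean dish, and confirm that ablation still works.
- If only treated carriers slow down, look for expression in neurons or muscle, and stain with acridine orange or TUNEL during treatment. Death outside the target usually calls for another line or a tighter driver. If your target is in the heart, injecting metronidazole into the caudal vein, which drains there, may spare nervous tissue, but check the brain and spinal cord directly.
- If killing is confined to the target, inflammation or loss of organ function may be making the larvae unwell. Recovery before the cells return suggests transient sickness, so test later. Recovery alongside regeneration suggests the cells matter, perhaps indirectly.

Check swim bladders first, because treatment around 3 to 5 dpf can interfere with inflation, and uninflated larvae swim much less. Use about 24 larvae per group, mixed across the plate, with 30 minutes of acclimation at a consistent time of day.

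If no dose separates ablation from toxicity, use NTR 2.0 or laser ablation. Reproduce the deficit by an independent method before claiming a locomotor role.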